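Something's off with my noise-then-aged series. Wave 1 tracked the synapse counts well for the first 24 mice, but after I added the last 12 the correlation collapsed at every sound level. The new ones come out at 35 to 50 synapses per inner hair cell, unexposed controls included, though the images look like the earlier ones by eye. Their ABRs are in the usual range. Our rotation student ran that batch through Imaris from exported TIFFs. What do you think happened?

My bet is that the TIFF export lost or changed the voxel dimensions. Imaris sizes spots in microns, so incorrect scaling can split one punctum into several or count noise while the image looks normal. Healthy mice peak at roughly 15 to 20 synapses per inner hair cell, so 35 to 50 in controls points to a counting error.

Compare the x, y and z voxel sizes under Image Properties with those in the original microscope file. If they differ, reimport the native files and rerun all 12 with your earlier settings. Don't divide by a correction factor, because the error will vary between images.

If the scaling is right, check whether the student counted only paired ribbon and receptor puncta, since summing the two channels would roughly double the count. Next, compare spot diameter and quality threshold, and confirm that the puncta and the hair cell count came from the same region.

Hand counting about five cells in one new stack will confirm the overcount, and passing an old stack through the student's workflow together should reveal the responsible step. If the native files still overcount with your original settings, compare acquisition settings and count that batch manually, blind to group. When you replot, color the points by batch to expose any remaining offset.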